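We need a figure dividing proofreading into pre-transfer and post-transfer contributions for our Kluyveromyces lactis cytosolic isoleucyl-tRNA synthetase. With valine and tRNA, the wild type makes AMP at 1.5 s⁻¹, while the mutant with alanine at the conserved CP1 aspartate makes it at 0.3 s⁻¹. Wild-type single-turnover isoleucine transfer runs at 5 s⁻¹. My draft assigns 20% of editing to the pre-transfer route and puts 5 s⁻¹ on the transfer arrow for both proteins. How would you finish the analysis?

Hold back both numbers, because each assumes that the mutation only removes post-transfer editing. It can also slow synthesis severalfold, distant though the synthetic site is. Your drop in AMP may therefore combine lost editing with slower turnover. In addition, every valyl-tRNA made releases one AMP, so the remaining signal need not be editing at all.

Start by measuring AMP and valyl-tRNA formation with the mutant in parallel steady-state reactions under matching conditions. If the ratio of the rates is near one, there is no detectable pre-transfer editing. If AMP is in excess, the editing rate is k(AMP) − k(aa-tRNA). For example, charging at 0.3 s⁻¹ would leave nothing, while charging at 0.1 s⁻¹ would leave 0.2 s⁻¹. Never subtract a wild-type charging rate here. Include a reaction without tRNA to learn whether the editing depends on it.

The transfer arrow needs its own experiment, since product release may limit those steady-state rates. Allow for 1 to 5 s⁻¹. The *E. coli* mutant transfers normally and slowing of this step is established in only one orthologue, so yours could fall anywhere in that range.

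Preform the enzyme-bound adenylate, add limiting labelled tRNA, and stop reactions at 0.42 and 5.5 s, about three and forty wild-type half-lives. With f as their background-corrected product ratio, estimate k = −ln(1 − f)/0.42 s. Add points at 0.25, 0.5, 1, 2 and 4 times 0.693/k, then fit y = y₀ + A(1 − exp(−kt)). Accept the fit once it reaches a plateau and doubled enzyme gives the same k. Run both amino acids on the mutant if you intend to discuss discrimination.

In the figure, give each protein its own measured rates, and present any residual editing as a property of the mutant.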